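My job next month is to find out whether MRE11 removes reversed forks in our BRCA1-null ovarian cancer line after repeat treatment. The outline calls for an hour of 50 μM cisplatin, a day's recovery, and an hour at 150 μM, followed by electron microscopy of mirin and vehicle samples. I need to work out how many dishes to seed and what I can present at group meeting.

If I simply counted reversed forks, I could announce degradation that a fiber assay would contradict. On this schedule mirin restores reversal, yet tracts stay full length without it. It also removes over half of the visibly gapped forks from the count.

I therefore need extra dishes for fibers, given both doses, with mirin or vehicle. I'll pulse 20 μM IdU for 20 minutes, add 200 μM CldU with the hour-long challenge, and measure IdU on at least 150–200 two-color fibers each. On the micrographs I'll also tally daughter-arm gaps, ignoring the junction.

If, as seems likely, these cells make fewer reversed forks to begin with, "removed" would be the wrong word. Given intact tracts, I'll next try BRCA-proficient cells on the same schedule, with and without mirin, plus a control with no first dose. If mirin diverts repriming forks into reversal, I might see low reversal climb there. A high, flat result would leave me undecided.

My slide will say "mirin-sensitive reversal" unless tracts shorten and mirin stops that shortening.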